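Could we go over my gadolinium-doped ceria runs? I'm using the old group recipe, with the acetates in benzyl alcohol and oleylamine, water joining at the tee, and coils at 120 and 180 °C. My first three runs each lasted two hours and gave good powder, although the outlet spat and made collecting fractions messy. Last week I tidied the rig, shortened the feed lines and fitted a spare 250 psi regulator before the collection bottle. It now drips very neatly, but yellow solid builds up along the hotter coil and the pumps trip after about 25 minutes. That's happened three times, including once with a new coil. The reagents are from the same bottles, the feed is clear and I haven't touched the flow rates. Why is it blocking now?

The regulator is the likeliest cause, because it has stopped the water boiling. Water's vapour pressure at 180 °C is about 145 psi, so with an open outlet it formed steam, which explains the spitting. Those bubbles would have broken the liquid into fast slugs and swept the solids along. At 250 psi, the water stays liquid and the mixture spends longer in the hot coil, giving ceria more chance to deposit.

I would remove the regulator once the rig is cool and depressurised, then repeat the run with a clean coil, changing nothing else. If it spits and lasts well beyond 25 minutes, you have your answer. To tame the outlet, add a short cooling coil in a water bath, running downhill into a vented bottle in the fume hood.

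If it still blocks, check these in order:

1. The shorter feed lines may damp pump pulses less, or give less preheating if they pass through a heated zone. Either can upset mixing with the water, so restore the original lengths.
2. A fitting or tube end disturbed during tidying may be catching solids. Look for a deposit starting at a joint, then recut the tube square and reseat it.

Flush the regulator and test it with clean solvent too. A reading well above 250 psi suggests trapped powder was contributing to the trips.

If you need to run under pressure, replace the steam with nitrogen, added before the first coil through a mass flow controller and check valve. Start with roughly equal gas and liquid volumes at reactor pressure. Collect in a pressure-rated vessel with relief protection and put the regulator on its gas vent, away from the particles. Recheck size and gadolinium content, since the reaction conditions will differ.

Either way, log the pressure and switch to warm benzyl alcohol at the first sustained rise, while the coil can still be flushed.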